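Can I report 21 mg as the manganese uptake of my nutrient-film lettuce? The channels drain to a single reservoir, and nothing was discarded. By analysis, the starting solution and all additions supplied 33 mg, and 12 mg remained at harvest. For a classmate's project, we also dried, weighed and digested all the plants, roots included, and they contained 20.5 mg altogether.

Yes, report about 21 mg. Subtraction misleads when manganese leaves the solution without ending up in the crop. That share ranges from none to over half, even with chelate and steady pH, so solution data alone give only an upper bound. However, you also have a whole-plant measurement, and it agrees with the depletion. Your recovery is (20.5 + 12) / 33, or about 98%, so there is no meaningful gap in this crop. Use your figure without any correction, and give the tissue total beside it.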